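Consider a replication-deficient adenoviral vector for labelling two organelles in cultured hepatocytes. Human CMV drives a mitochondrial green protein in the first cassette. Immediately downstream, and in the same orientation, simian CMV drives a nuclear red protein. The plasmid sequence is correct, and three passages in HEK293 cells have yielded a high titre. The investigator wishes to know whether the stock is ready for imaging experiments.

Neither check establishes that the green gene remains. Despite only about 61% identity, these promoters can recombine, nearly eliminating the intervening gene within three passages while the virus keeps growing. Evidence on rates is limited, so test each stock. Digest purified viral DNA beside the parental plasmid with enzymes that release the green gene. New bands, with weakening of that fragment relative to the backbone, indicate deletion. If loss is substantial, rebuild with human CMV and EF1α, use different polyadenylation signals, and retest. A diverged homologue cannot safely replace an unrelated promoter.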